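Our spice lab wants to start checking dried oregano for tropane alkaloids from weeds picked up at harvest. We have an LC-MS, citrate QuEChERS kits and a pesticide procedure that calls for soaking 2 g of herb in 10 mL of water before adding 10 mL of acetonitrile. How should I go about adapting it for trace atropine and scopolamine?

Test the soak before you inherit it. In dried herbal tea spiked with these alkaloids, citrate extraction with equal parts water and acetonitrile yields less LC-MS signal than acetonitrile by itself. Oregano is a different matrix, so treat that as a risk to check.

1. Prepare blank oregano both soaked and unsoaked, with identical acetonitrile volumes, salts and shaking times.
2. For each preparation, spike one set before extraction. Spike a second set in the final extract, at the concentration that complete recovery would give.
3. Divide the first set's raw peak area by the second's. A lower ratio after soaking means that more alkaloid is lost during preparation. Avoid internal-standard ratios here, because they can hide a drop in signal.
4. Compare the final-extract spikes directly. Smaller peaks after soaking mean more ion suppression. If neither difference appears, water costs no spike signal in your oregano.
5. Extract a well-mixed, naturally contaminated lot both ways. Real alkaloids sit inside weed fragments, and a spike cannot tell you which preparation gets them out.

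Make the unsoaked version your working draft, and adopt the soak only if these results support it.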